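Washing fixed brain with detergent is meant to reveal how much MRI contrast comes from lipids. Out go the lipids, and grey and white matter become almost indistinguishable. But the tissue also swells, diluting what remains, and it can lose iron. Charging the whole loss to lipids therefore probably exaggerates their contribution.

Notice the general problem. We name a treatment for what we meant it to remove, while the measurement responds to everything it removed. Now take that into the greenhouse.

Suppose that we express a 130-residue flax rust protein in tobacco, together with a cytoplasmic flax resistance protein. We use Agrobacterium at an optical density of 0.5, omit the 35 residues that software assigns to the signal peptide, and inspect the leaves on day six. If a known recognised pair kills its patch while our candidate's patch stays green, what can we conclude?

Our deletion is the detergent, and the export signal is the lipid. What might correspond to the iron? The first few residues of the mature protein, if the software has overshot. Should they matter for stability or recognition, we would announce that the plant ignores this effector when it merely ignores our fragment. We can conclude only that this construct gave no response.

A cut this far in can erase recognition even when a slightly longer protein, or the uncut one, gives strong necrosis. And here is something no analogy would tell you: another effector may work only with its signal peptide removed. We don't know how often either failure occurs. So obtain the entire spliced coding sequence, and build proteins starting at residues 1, 21, 26, 31 and 36. Compare them in the same vector, with and without the resistance gene, and accept reproducible, resistance-dependent necrosis from any of them as evidence of recognition.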